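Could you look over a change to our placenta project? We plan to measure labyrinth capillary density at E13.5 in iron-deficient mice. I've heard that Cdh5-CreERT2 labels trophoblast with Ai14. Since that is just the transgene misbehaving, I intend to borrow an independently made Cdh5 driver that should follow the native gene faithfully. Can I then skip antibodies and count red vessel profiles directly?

Changing drivers won't let you skip the staining. Transgene activity independent of the native gene is one possible explanation, but the labeled labyrinth trophoblast may really express Cdh5, as invasive trophoblast does. In that case, a perfectly faithful driver could label it too.

With the original line, an E10.5 pulse labels sinusoidal giant cells and syncytiotrophoblast layer I at E12.5, giving maternal blood spaces red borders. Treat that as a risk to check with your new driver and stage.

1. Collect pulsed Cre-positive and Cre-negative placentas from both diets. The negatives reveal background or reporter leak.
2. Co-stain for tdTomato, MCT1 (1:200) and Endomucin (rat antibody, 1:100). Don't substitute MCT4, which marks the layer that the original line spares.
3. Look for Cre-dependent tdTomato in MCT1-positive, Endomucin-negative cells, which means trophoblast is labeled.

If endothelium is well labeled and MCT1-positive cells are not, count red profiles as fetal vessels in those samples. Otherwise, and until you have checked, calculate capillary density from Endomucin-positive profiles.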